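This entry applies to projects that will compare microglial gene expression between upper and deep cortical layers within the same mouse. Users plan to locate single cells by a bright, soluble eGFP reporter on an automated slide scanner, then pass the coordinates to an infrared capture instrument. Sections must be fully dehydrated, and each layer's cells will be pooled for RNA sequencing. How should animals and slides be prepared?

Start with unfixed, sucrose-treated brain. Fixation generally reduces RNA yield and quality, and plain frozen tissue is apt to fluoresce poorly. With the steps below, cortical CX3CR1-eGFP microglia stay identifiable and sections give an RNA integrity number (RIN) above 8. The visibility might come from sucrose retaining signal, or largely from a bright reporter going directly into ethanol.

1. Begin with one mouse, since another line, dimmer cells or different optics may change the outcome. A brain already frozen without sucrose is not a reliable stand-in.
2. Make all solutions RNase-free and omit fixative, to protect the RNA.
3. Perfuse with 20 ml of PBS to clear blood, followed by 20 ml of 20% sucrose in PBS.
4. Soak the brain overnight in 30% sucrose in PBS, ideally refrigerated. The RNA tolerates this wait.
5. Freeze in isopentane at −40 °C. Store at −80 °C for between one day and six months.
6. Section at 8 µm and −25 °C. Hold slides at −80 °C for no more than two days.
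7. Put slides directly from the freezer into 70% ethanol for one minute, so they never thaw on the bench. Remove the remaining water with one minute each in 95%, 100% and 100% ethanol, then two five-minute xylene baths.
8. Vacuum-dry for at least one hour. Finish scanning and capture within three hours of removal, under controlled humidity, because moisture hinders pickup.
9. Choose bright cells and clear stray tissue from the cap to limit contamination. Lyse as each session ends. Pool about 400 cells per sample, enough for ultra-low-input sequencing.
10. Assess the first mouse by counting identifiable cells at 20× on fully dried slides, as these are what the scanner will see, and by measuring section RIN. Consider light fixation only if cells cannot be seen. If they are clear and RIN is approximately 8 or more, process the cohort the same way.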